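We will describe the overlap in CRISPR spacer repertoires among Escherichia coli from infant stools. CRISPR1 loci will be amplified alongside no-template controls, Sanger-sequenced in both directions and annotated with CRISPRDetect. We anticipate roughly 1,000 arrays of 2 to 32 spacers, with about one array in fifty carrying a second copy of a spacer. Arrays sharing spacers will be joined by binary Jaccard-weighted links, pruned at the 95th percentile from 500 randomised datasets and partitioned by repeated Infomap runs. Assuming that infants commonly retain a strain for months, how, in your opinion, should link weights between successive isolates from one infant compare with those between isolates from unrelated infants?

The expectation depends on how quickly the arrays change. E. coli CRISPR1 arrays gain and lose spacers very slowly, so a strain retained for months should usually keep the same set. The question is whether handling could erase or manufacture that similarity.

Besides copying the locus, the polymerase can slip or switch templates between repeats, producing deletions or apparent duplications. These products would have to dominate the reaction to alter a Sanger consensus, whereas they are usually a minority. Even losing one spacer from ten leaves a Jaccard weight of 0.9. Binary scoring also ignores second copies, so the duplications in one array in fifty have no effect on the weights, whatever their origin.

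The sequencing step also imposes a length limit. At about 61 bases per repeat and spacer, a 32-spacer array approaches 2 kb, beyond two reads of roughly 800 bases each. The longest arrays therefore need internal primers. Without them, two isolates of one strain would still yield largely the same terminal spacers, so the comparison would change little.

Shared reagents, pipettes and plates can carry amplicons between samples and create false identity. No-template controls would reveal widespread contamination, although they could miss occasional transfer between wells. Such traces must compete with abundant template from an isolate, and would have to win repeatedly in pairs from the same infant to create the pattern. That is unlikely.

Successive isolates from one infant should therefore have markedly higher link weights on average, often at or near 1, and should usually survive pruning and share an Infomap module. Strain replacement or sampling of a co-resident strain will give some low values. Unrelated infants should mostly give low or zero weights, with a minority of identical arrays from widespread lineages, so a strong link alone does not establish transmission. The comparison should include all pairs before pruning, since pruning removes the weak links that make up much of the contrast.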